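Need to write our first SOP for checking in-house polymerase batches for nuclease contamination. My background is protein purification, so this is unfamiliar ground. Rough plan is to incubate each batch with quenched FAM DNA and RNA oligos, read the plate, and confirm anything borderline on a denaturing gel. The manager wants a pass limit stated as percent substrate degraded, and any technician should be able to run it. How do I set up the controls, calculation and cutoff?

Your plan is sound. Scale each result between intact and fully digested substrate, separately for DNA and RNA.

1. Set up triplicate 50 µL reactions with 200 nM oligo in magnesium-containing reaction buffer and polymerase at five times its working concentration. Read for one hour at 37 °C in a sealed black plate at fixed gain.
2. Use matching storage buffer as the negative control, and excess DNase I or RNase A as the 100% control. Add nucleases last, with separate pipettes.
3. Include polymerase plus predigested substrate to detect signal interference, and a trace nuclease spike with and without polymerase to detect inhibition.
4. Calculate percent degraded as 100 × (sample − negative) / (100% control − negative).
5. Accept the run if the 100% control plateaus at least tenfold above the negative on the plate and both recovery checks give 80 to 120%.
6. Provisionally, pass below 5% and fail above 10%. Run anything between on a 20% urea gel, failing it if degradation products exceed the negative control. Identify products by position, since BHQ1 can lose most of its quenching in these gels, leaving intact probe bright.
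7. For a gel percentage, use 100 × product / (product + f × intact). Measure f on that gel as digested signal divided by equimolar intact signal. Using the plate's ratio can greatly underestimate degradation.

Before fixing those limits, test several known good batches and confirm that 5% lies well beyond three standard deviations of the negatives. Always state the enzyme amount, time and temperature with the limit.

Proofreading polymerases degrade DNA oligos themselves, so protect the 3′ end with several phosphorothioates. Taq's 5′ nuclease can cut structured probes, so avoid hairpins.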